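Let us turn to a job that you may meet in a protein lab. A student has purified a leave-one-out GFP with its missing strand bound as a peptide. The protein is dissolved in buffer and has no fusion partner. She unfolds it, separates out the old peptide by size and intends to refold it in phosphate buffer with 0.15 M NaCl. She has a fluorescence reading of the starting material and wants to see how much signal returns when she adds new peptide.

Should she change that buffer? Recall when these sensors need special handling. If one is fixed in a positively charged material, such as an Ultrabithorax fiber, removing the peptide exposes a pocket edged with negative residues. These seem to cling to the scaffold and keep new peptide out. In that setting you strip and refold with 1.0–1.25 M NaCl, because half molar does too little and 1.5 M leaves a strong background.

Now look at where her protein is. It is free in solution, with nothing fused to it. There is no positive scaffold for the pocket to cling to, so that reason for molar salt does not apply.

She should carry on with her ordinary buffer. She refolds the protein, divides it into equal portions and adds peptide to one and buffer to the other. Once the readings level off, she subtracts the buffer-only signal and compares the difference with the starting material at the same protein concentration. If recovery is poor, she checks the usual things, including aggregation and peptide quality.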